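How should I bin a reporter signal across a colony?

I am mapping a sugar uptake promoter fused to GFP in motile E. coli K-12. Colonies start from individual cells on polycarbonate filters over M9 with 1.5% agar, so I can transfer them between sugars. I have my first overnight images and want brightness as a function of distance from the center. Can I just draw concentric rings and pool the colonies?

Move the reporter into a ΔfliC strain before collecting the main dataset. Rings assume that everything at one radius occupies an equivalent position. In a lopsided colony, one ring crosses interior, growing edge and bare filter, so geometry can masquerade as regulation.

You might expect your agar to hold the bacteria still, but they are sitting on another surface. On PVDF over equally hard agar, K-12 can move enough to make colonies irregular and different from one another. Removing flagellin makes them round and repeatable. You can leave *flu* and *fimA* alone, despite their phase variation. Put all your controls in the same ΔfliC background.

I cannot say how large the effect is on polycarbonate. Photograph both backgrounds at 24 hours, compare profiles along several spokes, and overlay independent colonies. Once those agree, use your rings on colonies of matching age.

Be careful with dim centers, too, because GFP needs oxygen to mature and the interior becomes anoxic. If you later want to study chemotaxis toward those sugars, you will need the flagella back.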